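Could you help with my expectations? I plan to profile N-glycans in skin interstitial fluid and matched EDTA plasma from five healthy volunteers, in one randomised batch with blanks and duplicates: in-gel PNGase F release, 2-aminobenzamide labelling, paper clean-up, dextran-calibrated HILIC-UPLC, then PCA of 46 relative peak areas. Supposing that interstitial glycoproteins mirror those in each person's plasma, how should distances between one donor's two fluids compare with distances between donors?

Plasma N-glycan profiles differ appreciably between people and are fairly stable within a healthy person. If interstitial glycoproteins mirror plasma, both fluids will carry that donor's signature.

Could variation in release, labelling, clean-up or chromatography create the donor differences? It would have to rival the biological variation and affect both of a donor's samples alike. Relative areas cancel overall yield differences, and technical variation in major peaks is roughly a few percent, whereas donors often differ by tens of percent. Minor peaks are noisier, but one randomised batch gives that noise no reason to follow donor identity, and your duplicates will show its size. It should only blur each pair slightly.

Expect distances between one donor's two fluids to be clearly smaller than distances between donors, approaching those between duplicates if the mirroring is close. The PCA should group samples by person, with each interstitial sample beside its matched plasma.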